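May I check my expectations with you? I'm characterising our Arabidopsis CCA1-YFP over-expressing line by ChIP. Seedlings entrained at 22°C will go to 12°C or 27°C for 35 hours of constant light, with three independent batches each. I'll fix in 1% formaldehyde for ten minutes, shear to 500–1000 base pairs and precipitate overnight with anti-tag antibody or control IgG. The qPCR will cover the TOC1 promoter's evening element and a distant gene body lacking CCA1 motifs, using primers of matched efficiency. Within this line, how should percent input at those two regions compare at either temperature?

After 35 hours of constant light, a normal seedling would be near subjective evening, with little CCA1, and the two temperatures might leave its clock at different phases. An over-expressing seedling, however, keeps making CCA1-YFP, so protein remains available to bind at harvest. Both temperatures are tolerable, and prompt fixation should capture that binding. A few minutes in room-temperature fixative might soften a temperature difference, but would not empty the promoter.

Excess CCA1 could also settle on weak sites that it normally ignores. Yet the TOC1 evening element is a natural, high-affinity target, whereas a motif-free gene body offers only fleeting contacts. Background would have to approach specific occupancy to erase the contrast, which is unlikely. Fragments of 500–1000 base pairs are also far too short to link the two regions.

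Percent input should therefore be clearly higher at the TOC1 promoter than at the gene body at both 12°C and 27°C, as a rough estimate by severalfold or more, with the gene body near the low IgG level. The size of the enrichment may vary with temperature and need not match wild-type occupancy, but the ranking within this line should hold.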